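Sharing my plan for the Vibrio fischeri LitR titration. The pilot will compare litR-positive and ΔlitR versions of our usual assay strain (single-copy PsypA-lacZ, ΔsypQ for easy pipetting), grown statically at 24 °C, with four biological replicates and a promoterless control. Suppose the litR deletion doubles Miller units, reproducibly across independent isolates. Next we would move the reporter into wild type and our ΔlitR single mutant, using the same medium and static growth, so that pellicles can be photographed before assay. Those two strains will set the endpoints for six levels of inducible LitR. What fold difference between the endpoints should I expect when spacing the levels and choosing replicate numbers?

The tempting expectation is twofold, since the promoter, medium and temperature stay the same. Independent isolates make a secondary mutation unlikely, single copy insertion removes plasmid dosage effects, and the promoterless control covers background. However, the pilot measures LitR's effect in cells that cannot make normal Syp polysaccharide, and the next experiment restores that ability.

This matters because SypQ is a glycosyltransferase needed for the matrix. Without it, both pilot strains remain comparatively dispersed. With it, the litR mutant is expected to form the stronger pellicle, so the endpoints will differ in physical state as well as LitR. Oxygen takes minutes to diffuse a millimeter and hours to travel a centimeter, while a dense culture consumes its dissolved supply in minutes or less. Cells held at the surface therefore live quite differently from those below, and matrix production could itself feed back on syp transcription.

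The size of these effects must be compared with a signal of only twofold. If half the mutant cells enter the pellicle and those are the strongest expressers, sampling the liquid could lose most of the difference. Clumps also distort the optical density used for Miller units, and a 30 percent error there could shift an apparent twofold to about 1.5 or nearly 3. Six levels across a true twofold range are only about 15 percent apart, and extra replicates cannot remove a bias that changes with induction.

No dependable fold difference therefore follows from the pilot. A compressed or absent difference is a real risk, though even the direction of the shift is uncertain. Before fixing levels or replicate numbers, measure the two endpoints in the strains with intact sypQ, harvesting and dispersing each whole culture and normalizing to total protein. Design the titration from that difference and its variance.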